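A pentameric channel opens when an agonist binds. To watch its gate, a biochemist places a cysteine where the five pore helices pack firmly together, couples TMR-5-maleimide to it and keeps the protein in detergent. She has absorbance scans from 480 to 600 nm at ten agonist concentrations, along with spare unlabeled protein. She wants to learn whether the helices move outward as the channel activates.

Question 1. If agonist strengthens the 520 nm band relative to 554 nm, have the helices converged?

Answer. They need not have. That band comes from stacked H-dimers, which require alignment as well as contact. Short-tethered dyes may align better once a cramped gate relaxes outward. This explanation is tentative and the evidence limited, so she should calibrate the band on channels of known state.

Question 2. Which measurement would reveal outward movement?

Answer. She should titrate channels carrying 0.4–0.6 dye per subunit alongside channels carrying 0.05–0.1, calculating anisotropy as r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. Homo-FRET, the transfer of energy among like dyes, depresses r in multiply labeled channels. Outward movement reduces transfer, so r climbs toward the lightly labeled value.

Question 3. What would undermine that conclusion?

Answer. A shifting r in the lightly labeled channels would suggest that agonist affects individual dyes. A mean lifetime that varies with labeling or agonist would also matter, because quenching leaves less time for depolarization and can mimic separation. Both should remain essentially constant.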